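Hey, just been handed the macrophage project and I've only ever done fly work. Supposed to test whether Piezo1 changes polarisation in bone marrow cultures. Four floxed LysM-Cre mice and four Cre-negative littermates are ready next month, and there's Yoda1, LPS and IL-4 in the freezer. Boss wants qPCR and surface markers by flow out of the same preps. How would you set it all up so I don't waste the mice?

Run four sex-matched knockout/control pairs over two sessions, treating each mouse as one replicate. Practise on spare wild-type marrow first, and freeze leftover marrow from every mouse.

Grow cells for seven days in 20 ng/mL M-CSF on non-treated plastic. Replate overnight in 12-well plates at 400,000 per well, with separate RNA and flow wells. Give medium, LPS (10 ng/mL) or IL-4 (20 ng/mL), each with DMSO or 5 µM Yoda1.

Collect RNA at 6 and 24 hours for Nos2, Il6, Arg1, Retnla and two reference genes. At 24 hours, lift with cold PBS/EDTA, Fc-block, and stain for viability, CD11b, F4/80, CD86 and CD206.

LysM-Cre deletion can be incomplete, so check every prep by qPCR within the floxed exons. Yoda1's slow effects often disappear with deletion, but not always, so compare genotypes separately for each transcript and surface marker, crediting Piezo1 only with what deletion removes. Order M-CSF and antibodies now.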